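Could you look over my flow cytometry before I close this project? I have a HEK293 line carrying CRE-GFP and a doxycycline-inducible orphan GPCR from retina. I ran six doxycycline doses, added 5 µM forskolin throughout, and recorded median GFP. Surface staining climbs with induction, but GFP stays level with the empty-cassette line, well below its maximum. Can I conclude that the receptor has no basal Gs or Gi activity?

Repeat the induction series at 0, 5 and 50 µM forskolin, then disable Gi and Gs separately before concluding anything. GFP reports their net effect. Doxycycline would increase both together, so they could cancel at every dose despite good staining and spare reporter range.

1. Adjust those starting concentrations using a forskolin curve in your line.
2. Divide median GFP by that of identically treated empty-cassette cells, including doxycycline. Gs shows best without forskolin and Gi at high forskolin, so a ratio crossing from above one to below one suggests both.
3. Add pertussis toxin at submaximal forskolin. An upward shift supports Gi/o, and an induction-dependent rise above one points to Gs. Gz escapes this block.
4. Move the constructs into Gαs/olf knockout and parental cells, checking that forskolin still gives a usable response. Lost stimulation supports Gs, and new suppression supports Gi.

Validate both interventions with known constitutive Gs and Gi receptors, and confirm any coupling by G-protein dissociation BRET. How often cancellation occurs is unknown, and your receptor may prove quiet. For now, write “no net change at 5 µM forskolin.”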